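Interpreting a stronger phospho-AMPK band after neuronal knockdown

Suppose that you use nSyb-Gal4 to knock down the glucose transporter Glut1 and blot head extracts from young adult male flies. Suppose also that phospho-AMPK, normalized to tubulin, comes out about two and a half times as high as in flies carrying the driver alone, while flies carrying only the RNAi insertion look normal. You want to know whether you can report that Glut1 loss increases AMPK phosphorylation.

You cannot report that yet. In young male heads, hairpins driven by nSyb-Gal4 raise phospho-AMPK about two- to threefold, sometimes a little less, even when they have no target in the fly. The rise requires Gal4-driven expression, so neither of your controls can reveal it. Engagement of the RNAi machinery is one possible reason, but strong expression of any UAS transgene might do the same.

A second Glut1 hairpin will not settle the matter, because it can produce the same artifact. Nor will qPCR, which confirms only that the transcript went down.

1. Cross nSyb-Gal4 to a hairpin with no fly target, such as one against a C. elegans gene. Match the Glut1 line's background where possible. This is the essential control.
2. Cross the driver to two or three hairpins against unrelated genes. These show the variation between lines, although any of them may have a real effect of its own.
3. Rear these with fresh knockdown, driver-only and undriven flies. The last two still detect effects of the driver or insertion alone.
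4. Collect heads from males of the same age, with about six independent samples per genotype as a reasonable start, and blot the genotypes alongside one another.
5. Divide each phospho-AMPK signal by its tubulin signal. Compare the knockdown directly with the non-targeting hairpin, and see where it falls among the other driven lines.

If the knockdown lies within the control spread, the blot neither supports nor excludes a role for Glut1. If it lies clearly above, the effect is probably specific, and an RNAi-resistant rescue can test that. Some knockdowns, such as CaMKII, reach about three to seven times the driver-only level, but your own controls set the bar.

Report a Glut1 effect only when the knockdown clearly exceeds the driven non-targeting hairpin.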